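When success takes several steps, evidence from the first can stay normal while a later one fails.

Consider cytomegalovirus binding to cells on ice. An entry inhibitor can leave that binding untouched, yet reduce the particles retained at body temperature. Possibly the cold assay sees only loose tethering and misses the firmer grip that follows.

Or consider tiny channels cast in a polymer that softens in water. They copy their mould beautifully, then lose much of their depth when soaked and sealed. The mechanisms are unrelated, but both inspections come before the harder requirement.

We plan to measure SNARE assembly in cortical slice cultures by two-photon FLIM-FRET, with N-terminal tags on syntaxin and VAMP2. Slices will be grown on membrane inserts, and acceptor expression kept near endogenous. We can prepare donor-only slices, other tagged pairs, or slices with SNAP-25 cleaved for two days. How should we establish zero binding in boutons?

Cleavage is tempting, because it prevents the finished complex. But FRET asks only whether two proteins are close. That is our tethered virus or open channel, while a complex capable of fusion is the later requirement. If pairing survives, we would subtract real binding and underestimate every bouton. Here the remedy differs from those examples, since measuring the final function won't supply a zero.

In dissociated cortical neurons, cleavage nearly abolishes post-fusion cis complexes and shaft FRET, but boutons stay about 16% bound, probably through binary complexes promoted by the active zone. Suspect the same in slices. Take the unquenched lifetime from donor-only tissue, and test crowding with a syntaxin/syntaxin pair, which should show negligible binding. Then measure cleaved slices as an experimental group, confirming SNAP-25 loss by staining. If slices follow suit, their boutons should remain hotspots, at or somewhat above the untreated bouton-minus-shaft difference.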